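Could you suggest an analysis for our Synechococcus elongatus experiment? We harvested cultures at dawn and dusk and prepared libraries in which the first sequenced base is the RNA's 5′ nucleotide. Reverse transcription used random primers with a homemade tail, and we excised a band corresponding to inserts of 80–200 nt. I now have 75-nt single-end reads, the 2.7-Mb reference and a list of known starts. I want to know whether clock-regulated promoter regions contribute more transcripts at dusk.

Begin by finding out how long your inserts really are. Despite that band, a large share, possibly half, could be shorter than the reads. Direct end-to-end alignment would drop most of those and penalize the promoters producing them.

1. Search each raw file for the adapter formed by your homemade tail, and plot its starting position. Standard quality reports may overlook it. If adapter is scarce and almost everything aligns whole, you can skip the rescue.

2. Clip the adapter without touching 5′ bases. Record insert lengths, retain clipped and unclipped reads, and align both end-to-end.

3. Rescue the leftovers by removing one 3′ base at a time, retiring each read at its first exact match. Label it short only when adapter comes next, since miscalls and mispriming also end matches.

4. Set a length floor using 2G/4^k, the expected chance hits for k bases in a genome of size G. Yours gives about 0.3 at 12 nt and 0.02 at 14 nt. Try 14–16 nt, adjust with shuffled reads, and list anything shorter as tentative.

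5. Tally 5′ bases by strand, weighting n equally good locations by 1/n each, and save a unique-only tally. Above all, keep full-length reads, confirmed short inserts and other rescues apart, because they may come from different promoters.

6. Verify that the extra alignments roughly equal the adapter-bearing reads of mappable length, and that they cluster at your known starts.

7. For each time and length, divide the fraction of mapped reads in your regions by the fraction of the genome those regions occupy. Even coverage gives 1. Include non-promoter controls, then repeat with unique reads, requiring adapter for short ones.

A dusk increase confined to short inserts need not mean more productive transcription. It might reflect abortive initiation, but that remains uncertain because very short matches are unreliable and random priming can shorten inserts.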